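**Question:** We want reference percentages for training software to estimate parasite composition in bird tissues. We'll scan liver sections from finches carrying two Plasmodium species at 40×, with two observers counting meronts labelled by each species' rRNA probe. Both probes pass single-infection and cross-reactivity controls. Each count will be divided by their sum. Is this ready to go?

**Best answer:** Consider what an object must do to enter your dataset: it has to bind a particular strand of nucleic acid. Any such entry requirement can exclude some sequences more than others, and collecting more data just samples the admitted ones again. People selecting RNA switches on a tethered complementary strand lose molecules that fold over their own docking site, sometimes including the best switch in the library.

For you, the excluded objects would be unstained meronts. Both observers would overlook them, the better-detected species would get too high a percentage, and the software would learn that error as truth. Whether folding is responsible here is untested, but species probes that pass your controls can indeed miss meronts in mixed infections.

So add a measurement before starting. From every block, cut consecutive sections for the first species probe, a genus-wide probe, the second species probe and H&E. Compare the summed species densities with the genus density in matching regions. Where they agree within the variation between repeat genus sections, keep your percentages. Where the sum falls short, express both species as fractions of the genus density and record the rest as unassigned, without sharing it out between them.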